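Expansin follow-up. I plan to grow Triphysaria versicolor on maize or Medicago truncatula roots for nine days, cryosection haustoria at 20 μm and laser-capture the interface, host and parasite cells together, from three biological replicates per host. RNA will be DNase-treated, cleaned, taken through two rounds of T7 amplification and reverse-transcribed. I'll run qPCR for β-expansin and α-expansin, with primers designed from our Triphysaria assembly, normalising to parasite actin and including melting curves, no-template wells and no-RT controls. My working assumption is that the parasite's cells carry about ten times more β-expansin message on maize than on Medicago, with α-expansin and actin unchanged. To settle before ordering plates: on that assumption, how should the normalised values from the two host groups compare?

Let's follow the RNA through. Freezing, mounting and laser cutting can damage it, and DNase treatment and cleanup lose some, but targets and actin share those losses. Capturing host cells dilutes the parasite message, which dividing by parasite actin corrects.

The T7 rounds do more than multiply the RNA: they shorten it towards the 3′ end and amplify transcripts unequally. Could that erase a tenfold difference? We are comparing the same amplicon between hosts, so its bias largely cancels. The bias would have to differ severalfold by host, which is unlikely with similar RNA quality and primers near the 3′ ends. The usual product is also antisense, so we should reverse-transcribe with random primers, as oligo-dT would work poorly.

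Then we have the primers, which meet host cDNA too. Actin is conserved, and neither no-template nor no-RT wells would reveal host amplification. If Medicago actin contributed as much signal as parasite actin while maize contributed none, tenfold would read as twentyfold. Hiding the difference would take maize actin signal about nine times the parasite's, with none from Medicago. That is implausible for primers in the divergent 3′ untranslated region, where the amplification already steers us. Checking the primers against both host genomes and running uninfected root cDNA will confirm specificity, including against maize's own β-expansins.

So we should expect normalised β-expansin to be roughly ten times higher on maize than on Medicago. At near-perfect efficiency, its Ct minus the actin Ct will be about 3.3 cycles lower on maize. Normalised α-expansin should be about equal between hosts, with a ΔΔCt near zero. Amplification will add scatter and makes comparing β with α abundance unreliable, but the comparison between hosts should hold.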